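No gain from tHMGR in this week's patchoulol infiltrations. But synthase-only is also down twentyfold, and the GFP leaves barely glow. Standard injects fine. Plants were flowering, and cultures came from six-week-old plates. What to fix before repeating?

Fix the plants and cultures first. Dim GFP and a good standard point to poor expression, so this run says nothing about tHMGR.

- Flowering plants are the likeliest cause, as they express poorly. Use young, fully expanded leaves on plants four to five weeks old.
- Old plates can give weak cultures or plasmid loss. Restreak everything, especially p19, from glycerol stocks with selection.
- Make fresh buffer with 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Rest cells in it for two hours and use OD 0.2 per strain.

To separate the causes, infiltrate old and fresh GFP cultures into young and flowering plants, and look on day three. Repeat the tHMGR comparison once GFP is bright. If everything stays dim, retransform from verified plasmids and check that the room stays below about 25 °C.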